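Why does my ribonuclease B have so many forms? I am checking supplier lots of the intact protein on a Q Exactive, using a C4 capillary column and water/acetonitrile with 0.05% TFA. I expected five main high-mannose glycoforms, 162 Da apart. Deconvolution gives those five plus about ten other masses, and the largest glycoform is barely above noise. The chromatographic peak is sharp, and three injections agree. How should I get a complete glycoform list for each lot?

Check whether the extra masses sit 114, 228 or 342 Da above the expected ones. If so, they are probably TFA adducts, which divide each glycoform's signal among several peaks.

The most useful change is to enable All Ion Fragmentation (AIF) at its lowest energy. In-source CID seems the natural cure for a noncovalent adduct, but on Exactive-type instruments even 100 V can leave adducts unchanged. AIF activates ions in the nitrogen-filled collision cell, and just 10 eV can cut adducts roughly tenfold. The two settings do not share a scale.

1. Pick a strong, a medium and a weak glycoform. For each, sum the three strongest isotope peaks across the three strongest charge states.
2. Do the same for satellites at m/z offsets of n × 113.993/z, where n is 1 to 3 and z is the charge. Record unadducted intensity and the adducted-to-unadducted ratio in triplicate.
3. Repeat with minimum-energy AIF. If your separation needs TFA, this may be enough.
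4. If you can spare some resolution, replace all the TFA with 0.05% difluoroacetic acid (DFA) and keep AIF on. Adducts should nearly vanish. Halving TFA or blending the acids leaves them, while 0.1% DFA can restore separation at the cost of weak glycoforms. Use offsets of n × 96.002/z and reselect charge states, which rise by about one.
5. Keep the condition giving the most glycoforms with clean, non-overlapping isotope patterns above a fixed threshold, such as 10,000, in all three runs.
6. Compare AIF on and off for fragmentation. An unchanged charge distribution is only indirect reassurance. For sialylated proteins, also look for increased loss of 291.095 Da.

The evidence for this is narrow, and in-source CID does work on some setups, so try a paired on/off test on yours. Report glycan compositions from intact masses as proposed.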